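A toxicologist naturally assumes that the more inflamed a mouse's lung, the more immune cells will wash out of it. Yet long mineral fibres can cause severe damage with modest counts, possibly because congested tissue holds on to its cells.

A fly biologist likewise expects purified mitochondria to be the best place to find a mitochondrial damage marker. In flies lacking parkin, purification hides most of its accumulation, probably because the damaged organelles are spun away. Both researchers judge the whole from the part their method delivers.

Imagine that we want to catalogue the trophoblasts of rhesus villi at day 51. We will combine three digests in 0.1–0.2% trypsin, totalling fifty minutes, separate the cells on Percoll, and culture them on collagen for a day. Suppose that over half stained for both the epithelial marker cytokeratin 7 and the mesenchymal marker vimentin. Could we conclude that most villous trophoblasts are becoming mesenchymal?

Our digest corresponds to the lung wash, and the leftover villi to the fractions the fly biologist pours away. Any cell that detaches easily will be overcounted, so we could mistake a minority for the typical trophoblast and build a developmental story on it.

For this tissue, we know which way the error runs. Double-positive cells, whose identity is unknown, dominate the small early harvest. The much larger harvest from rounds 4–8 is over 90% cytokeratin-positive and vimentin-negative, with hardly any stroma after Percoll and plating. Trypsin may simply reach those cells slowly, though that is unproven. Before interpreting anything, run five further 30-minute digests in 0.2% trypsin, shaking at 37 °C. Process early and late pools separately, repeat the double stain, and report each pool's composition alongside its yield.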